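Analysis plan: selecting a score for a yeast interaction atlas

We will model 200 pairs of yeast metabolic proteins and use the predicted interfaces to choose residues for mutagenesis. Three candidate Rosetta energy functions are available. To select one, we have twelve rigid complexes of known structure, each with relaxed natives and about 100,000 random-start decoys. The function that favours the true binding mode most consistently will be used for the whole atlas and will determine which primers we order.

Selection will rest on competitors generated by replica exchange. Short random-start searches can overlook a function's deepest wrong basins, so we could choose a faulty winner and mutate the wrong surfaces. Agreement between decoy subsets would not protect us, since all may omit the same basin.

Each complex will receive four independent, low-resolution, rigid-body simulations of five million unbiased steps. Three temperatures will range from mostly bound to mostly unbound, targeting 25% swap acceptance. Swaps and snapshots will occur every 1,000 steps. Centre separation will be harmonically restrained beyond the summed maximum radii plus 8 Å, and two simulations will cap contact rewards at −10.

After removing the hottest level and interchain scores above +10, we will refine all remaining poses under each candidate, alongside 1,000 matched native refinements.

A provisional pass requires repeated unbinding and rebinding, shared dense funnels across simulations, and a clearly lowest native interface energy. Any clearly deeper alternative counts as failure. Remaining cases are inconclusive and earn no credit. Primers will be ordered only after this comparison.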